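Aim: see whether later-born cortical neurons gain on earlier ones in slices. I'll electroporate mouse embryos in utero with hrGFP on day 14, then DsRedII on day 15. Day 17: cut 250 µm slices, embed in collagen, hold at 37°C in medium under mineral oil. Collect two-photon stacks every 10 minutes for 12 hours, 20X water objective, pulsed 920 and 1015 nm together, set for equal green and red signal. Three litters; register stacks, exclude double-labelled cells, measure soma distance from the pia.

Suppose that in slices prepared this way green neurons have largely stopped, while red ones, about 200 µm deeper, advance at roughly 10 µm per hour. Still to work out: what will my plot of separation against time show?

The obvious expectation is a steadily falling line. With green cells stationary and red cells advancing at roughly 10 µm per hour, the gap closes by about 120 µm over 12 hours.

Could the two lasers bleach the cells or stall them, flattening the curve? That would require a substantial cumulative dose. Two-photon excitation is confined to the focal plane, these near-infrared wavelengths are comparatively gentle, and each cell is scanned only briefly in each of about 73 stacks, with minutes between visits. This is an ordinary regime for live slices at normal imaging power. I am also measuring position, so moderate fading would not shift the result while somata remain visible. Nothing here suggests an exposure high enough to stop migration.

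The straightforward expectation holds. Mean separation should fall roughly linearly from 200 µm to about 140 µm at six hours and 80 µm at twelve. Individual cells will pause and jump, but averaging will smooth this. Red neurons will gain on green ones without, on average, overtaking them.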